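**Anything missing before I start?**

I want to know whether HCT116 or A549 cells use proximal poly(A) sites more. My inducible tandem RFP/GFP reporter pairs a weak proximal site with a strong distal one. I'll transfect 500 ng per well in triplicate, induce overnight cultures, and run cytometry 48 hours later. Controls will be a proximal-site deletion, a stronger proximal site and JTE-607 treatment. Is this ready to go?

**Best answer**

Not yet. You're comparing two cellular environments using DNA that hasn't joined either genome. That arrangement can flatten differences present in the cells' own genes, though no one knows why. HCT116 and A549 could look falsely similar while every control behaves, since those controls test changes within a line.

Responding to site strength and inhibitor doesn't qualify a transient poly(A) reporter for comparing lines. It can still hide a difference that the integrated version detects. Clone your reporter and deletion control between piggyBac repeats, supply rtTA and a selection marker, and co-transfect with transposase. Make three pools per construct per line, and select for about two weeks, until an unselected, no-transposase culture no longer lights up on induction. Then compare deletion-corrected log2(RFP/GFP), checking its direction against an endogenous RT-qPCR panel.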